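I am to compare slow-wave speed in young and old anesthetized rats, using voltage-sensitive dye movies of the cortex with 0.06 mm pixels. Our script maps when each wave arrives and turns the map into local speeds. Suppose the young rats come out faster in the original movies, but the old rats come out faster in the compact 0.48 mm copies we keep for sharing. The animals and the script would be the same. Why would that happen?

Local speed, v = 1/√((∂T/∂x)² + (∂T/∂y)²), comes from gradients of arrival time T, and gradients depend on the distance they span. In calcium imaging of anesthetized mouse cortex, spacing alone can reverse a speed ranking. That evidence is limited, so for dye in rats I have a suspicion to test.

The reason is unsettled. Large pixels may average gradients pointing different ways, inflating speed. Or timing noise between small pixels may make waves look slow. I can't simply trust the originals.

I'll bin the originals by factors of 1 through 8, detect waves afresh with rescaled clustering parameters, and plot speed, planarity, wave count and interwave interval against spacing for each age. If the gap moves, I'll feed the script simulated plane waves of known speed, with our frame rate and each group's noise. A similar drift would point to timing noise, and I'd first try a spacing that recovers the known speed. Otherwise, real fine structure is likelier.

If the order flips along that series, I'll report the age difference as scale-dependent and give the spacings for each order.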